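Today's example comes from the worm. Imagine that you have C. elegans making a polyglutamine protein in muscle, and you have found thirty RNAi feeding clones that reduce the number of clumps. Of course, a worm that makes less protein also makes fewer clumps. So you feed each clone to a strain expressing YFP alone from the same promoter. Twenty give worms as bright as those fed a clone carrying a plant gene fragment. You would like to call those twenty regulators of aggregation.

What have you actually shown? You have shown that twenty clones resemble the plant clone. Now, the worm chops that plant dsRNA into small pieces, just as it does any other, and one piece might match a worm gene that supports transgene expression. Your reference animals would then be dim, and your twenty would be just as dim. Imaging more worms would only repeat the error more precisely.

Call the reference brightness c, as a fraction of normal, and the drop you allow t. You are admitting losses up to 1 − c(1 − t). Put in three quarters for c and a fifth for t, and a clone that removes 40% of expression gets through.

So begin at the computer. Search both strands of the insert for 19-nucleotide matches to worm transcripts, and favor a control with none, because its error enters every comparison.

Then comes the part I most want you to remember. Grow age-matched worms side by side on the plant clone, on an unrelated control clone, and on the same bacteria making no dsRNA, using identical plates. Measure brightness, since counting glowing animals hides partial losses. From independent experiments, estimate each control's ratio to the no-dsRNA group, with a confidence interval.

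If all three agree well within your tolerance, carry on. If both controls are equally dim, suspect dsRNA exposure itself and keep a dose-matched reference. If only the plant clone is dim, replace it. Multiply your old ratios by c as a stopgap, then retest in both strains, because the stray target might affect clumping too.

Afterward, confirm hits with non-overlapping fragments, rank them by remaining expression change, and check that they pass against either clean control. Where expression can be titrated, find the drop that alone reduces clumping and set your tolerance below it.

The evidence behind this warning is slim, qualitative and from fly cells, so let your own plates tell you whether your control is at fault.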